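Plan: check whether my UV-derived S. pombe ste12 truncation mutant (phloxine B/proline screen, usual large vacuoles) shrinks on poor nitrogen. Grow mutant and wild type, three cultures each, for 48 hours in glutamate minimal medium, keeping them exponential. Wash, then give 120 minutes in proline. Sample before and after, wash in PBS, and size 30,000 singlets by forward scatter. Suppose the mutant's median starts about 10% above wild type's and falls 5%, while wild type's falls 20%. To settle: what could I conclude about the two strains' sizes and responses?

Forward scatter depends on refractive index, internal structure and orientation as well as size. Large, watery vacuoles could plausibly shift it by as much as the 10% starting gap, and only the mutant has them. Comparing each strain with its own baseline won't necessarily cancel this, because vacuoles can remodel differently during nitrogen stress and the PBS wash.

I could conclude that the mutant's scatter falls less, which suggests a blunted response. I couldn't conclude that it starts 10% larger or shrinks a quarter as much. To establish size, I'll image calcofluor-stained samples from both time points and measure the length and width of about 100 septated cells per culture.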